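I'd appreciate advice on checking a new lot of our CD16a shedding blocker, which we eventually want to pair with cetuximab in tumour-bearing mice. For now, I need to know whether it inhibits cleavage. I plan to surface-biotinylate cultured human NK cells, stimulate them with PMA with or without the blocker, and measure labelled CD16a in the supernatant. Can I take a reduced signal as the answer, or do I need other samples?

Labelled CD16a released into the medium comes from receptor that was on the cell surface, so measuring it tests cleavage directly. Extra samples become necessary when someone judges a blocker by staining tumour cells from treated mice. In Fcγ receptor-humanised animals, a blocker combined with an opsonising antibody can lower CD16a on tumour NK cells while preserving it on circulating ones, and surface staining mixes cleavage with synthesis, internalisation and changes in cell populations.

You are measuring released receptor from cultured cells. There is no tumour infiltrate or tissue digestion, and you are not inferring cleavage from what remains on the surface. Your plan suits the question.

Split one preparation of biotinylated NK cells into matched wells. Treat them with 5 ng/mL PMA for 4 hours, with and without 10 μg/mL blocker, and include unstimulated wells to show that PMA induces release. Collect the cell-free supernatants and compare labelled CD16a. If the blocker reduces PMA-induced release, conclude that this lot inhibits cleavage in cultured NK cells.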